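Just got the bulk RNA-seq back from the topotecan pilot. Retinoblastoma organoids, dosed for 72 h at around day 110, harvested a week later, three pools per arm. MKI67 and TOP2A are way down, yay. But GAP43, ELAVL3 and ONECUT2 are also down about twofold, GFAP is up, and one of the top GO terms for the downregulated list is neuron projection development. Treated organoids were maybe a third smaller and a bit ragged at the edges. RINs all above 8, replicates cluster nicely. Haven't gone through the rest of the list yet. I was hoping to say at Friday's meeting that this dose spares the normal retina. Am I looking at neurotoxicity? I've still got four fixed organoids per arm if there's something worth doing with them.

Not necessarily, but I wouldn't say on Friday that this dose spares normal retina. My best bet is that the drop reflects tumor loss. GAP43, ELAVL3 and ONECUT2 normally point to ganglion, amacrine and horizontal cells, but proliferating tumor cone precursors can express them too, so killing those could explain both the genes and the GO term.

Loss or injury of inner retinal neurons is still possible, especially with GFAP suggesting reactive Müller glia. Ganglion cells are also naturally dwindling by day 110, so uneven starting pools could contribute.

First, check the rest of the list: POU4F2 and RBPMS for ganglion cells, LHX1 and TFAP2A for horizontal and amacrine cells, NRL for rods, and RLBP1 for glia. Whole marker sets falling would be more worrying, though bulk RNA can't identify the source. SNCG, PROX1 and cone markers won't settle it, because the tumor can express them.

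Then section all eight organoids and co-stain HuC/D, CRX and Ki67, plus cleaved caspase-3 and GFAP on adjacent sections. HuC is ELAVL3, so you need CRX to exclude tumor cells, including arrested ones. Confirm that it labels your untreated tumor. Count HuC/D-positive, CRX-negative, Ki67-negative neurons blind, per organoid and per length of non-tumor retina, treating each organoid as one replicate. Fewer neurons would support toxicity, but negative caspase a week later won't exclude it. Next round, run lower doses with RB1 wild-type organoids and add a harvest at 24 to 48 hours.

For Friday, I'd say, "Topotecan strongly reduces proliferation markers. Some neuronal genes also fell, which may reflect tumor loss, and we're checking the normal retina by histology."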